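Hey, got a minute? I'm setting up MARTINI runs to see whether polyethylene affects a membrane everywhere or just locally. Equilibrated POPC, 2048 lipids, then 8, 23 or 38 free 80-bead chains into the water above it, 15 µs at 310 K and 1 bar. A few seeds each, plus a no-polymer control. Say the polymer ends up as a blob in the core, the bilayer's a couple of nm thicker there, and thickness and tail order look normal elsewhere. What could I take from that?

Polyethylene is essentially a very long alkane, so the bilayer core is its natural destination. Long chains gain little mixing entropy by dispersing among ordered tails, and can instead collect between the leaflets, which bend around them while keeping nearly normal packing.

One concern is whether the box leaves any membrane far from the blob. A 2048-lipid patch covers roughly 660 nm², or 26 nm on a side. At four carbons per bead, the three loads occupy roughly 70, 200 and 340 nm³. A lens adding 2 nm at its centre would then have a radius of roughly 5, 8 or 10 nm. That leaves ample distant membrane at the lowest load, though much less at the highest. Thickness and order that level off at control values with distance would show that periodic images are not obscuring the answer.

Another concern is that the chains will probably clump in water before entering, so the blob could be inherited from the starting arrangement. This would matter if dispersed chains were actually favoured but could not escape. Several microseconds in a fluid core give them considerable opportunity to spread, and segregation is physically reasonable at this length, so trapping is the less likely explanation. A run starting with chains dispersed in the core would support an equilibrium claim.

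The result would therefore support a local structural effect: in this model and at these loads, polyethylene segregates into the core and thickens the membrane where it sits, leaving thickness and tail order elsewhere essentially unchanged. The extra thickness most likely reflects polymer separating the leaflets. It is best shown as profiles against distance from the blob's edge, since whole-box averages would mimic a weak global effect. The conclusion does not extend to unmeasured properties such as permeability, or to the blob's internal structure, which could be crystalline in real polyethylene.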